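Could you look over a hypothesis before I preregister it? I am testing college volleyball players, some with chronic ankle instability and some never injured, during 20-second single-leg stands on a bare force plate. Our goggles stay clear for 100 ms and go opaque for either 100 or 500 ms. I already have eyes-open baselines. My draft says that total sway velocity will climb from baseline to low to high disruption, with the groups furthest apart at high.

Replace the stepwise prediction with a large rise from baseline followed by a plateau, and drop the labels low and high. Your longer setting removes more vision but also slows the flicker, so the two do not form an ordered dose.

Occlusion is opaque time divided by the whole cycle, and frequency is one divided by the cycle in seconds. Register your conditions as two categories, 50% at 5 Hz and 83% at 1.7 Hz.

For uninjured players, predict roughly one and a half times baseline velocity at both. For players with instability, predict an equal or smaller rise at 1.7 Hz, which puts the wider group gap at 5 Hz. Mark that prediction as tentative, because the reversal has much weaker support than the plateau.

Counterbalance the settings so that practice cannot masquerade as a benefit of slower flicker, and log every retry. Record a fresh baseline in the same session, calculate 100 × (strobe − baseline) / baseline, and test group by setting two-sided before averaging across settings.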